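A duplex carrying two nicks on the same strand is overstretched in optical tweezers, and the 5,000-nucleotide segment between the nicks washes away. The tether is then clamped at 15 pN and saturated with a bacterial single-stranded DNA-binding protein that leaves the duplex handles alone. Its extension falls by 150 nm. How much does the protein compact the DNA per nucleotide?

Measured extension is the handle length H plus N nucleotides of extension x, so z = H + Nx(F). If a slack complement remained, protein could couple the strands and change x(F) to x(F/2), mimicking compaction. Here that segment has washed away, so one strand carries all 15 pN before and after binding.

At constant force H cancels, and ordinary subtraction gives x(bare) − x(bound) = 150 nm/5,000 = 0.03 nm/nt. Report this as the net compaction at 15 pN, and repeat at other forces to see how tension suppresses it.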